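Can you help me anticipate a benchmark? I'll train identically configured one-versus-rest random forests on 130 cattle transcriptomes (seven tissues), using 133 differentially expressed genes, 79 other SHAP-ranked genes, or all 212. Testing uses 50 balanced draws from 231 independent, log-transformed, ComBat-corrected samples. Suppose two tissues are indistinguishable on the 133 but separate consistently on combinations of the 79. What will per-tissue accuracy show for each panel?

Your panels differ in size as well as content, so it is worth asking whether more genes alone could explain better accuracy. For this pair, they could not: the smallest panel carries the separation and the 133 do not. Random panels of 79 would tell you whether SHAP selection is special, but would not change this prediction. Forests can learn gene combinations, and with all 212, a typical draw of about 14 candidates per split still includes roughly five of the 79, so dilution should be slight.

Your test samples also differ from training in origin and processing. Forests use fixed thresholds, so a residual batch shift need not cancel across panels and could hurt subtle contrasts most. ComBat could also remove tissue signal where batch and tissue coincide. However, if the separation holds in the corrected data and training is on the same scale, neither is likely to reverse the ranking.

Expect the 133-gene panel to confuse those two tissues, with recall averaging roughly 50% across the pair, possibly split unevenly. The 79 and the 212 should both classify them well, with little between the two panels. The other five tissues should stay accurate wherever their markers are included, making the 212 the safest overall. If you report one-versus-rest binary accuracy across seven balanced tissues, complete confusion of the pair still scores about 86% because true negatives dominate, so show recall and the confusion matrix too. The 50 draws reuse the same samples, so their spread will understate uncertainty in new cohorts.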